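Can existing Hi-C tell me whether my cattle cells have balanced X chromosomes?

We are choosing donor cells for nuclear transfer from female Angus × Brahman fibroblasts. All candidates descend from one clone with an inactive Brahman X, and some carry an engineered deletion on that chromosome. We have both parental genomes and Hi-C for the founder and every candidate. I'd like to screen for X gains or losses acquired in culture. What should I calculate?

Best answer: Most people would total the reads from each X and divide the candidate's ratio by the founder's. That can condemn a good clone. Cis pairs, with both ends on one chromosome, overrepresent the inactive X, and structural edits can worsen this, so the founder does not reliably cancel it.

Count only trans pairs, which join different chromosomes. They should be deduplicated, have mapping quality ≥30 at each end, and exclude X-to-X contacts. Determine breed separately for each end, since a mate elsewhere says nothing about its allele. For every library, calculate:

(Brahman X / Angus X) / (Brahman autosomal total / Angus autosomal total)

Leave obviously skewed autosomes out of the totals, and use the others' normalized ratios to gauge noise. Expect about 1 for balance, 2 for an extra inactive X, 0.5 for an extra active X and 0 for loss of the inactive X.

This rests on limited mouse data, and detection of rare abnormal cells is untested, so karyotype your finalists.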